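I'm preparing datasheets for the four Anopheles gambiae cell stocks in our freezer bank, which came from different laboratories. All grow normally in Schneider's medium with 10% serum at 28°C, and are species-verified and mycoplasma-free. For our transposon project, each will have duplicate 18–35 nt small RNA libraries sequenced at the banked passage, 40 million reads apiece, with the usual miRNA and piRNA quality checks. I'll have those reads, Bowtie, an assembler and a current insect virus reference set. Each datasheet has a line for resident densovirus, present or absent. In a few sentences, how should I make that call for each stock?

The call depends on how a densovirus would end up in an 18–35 nt library. Its genome is single-stranded DNA, replicated in the nucleus and packed into capsids, so you will never sequence it directly. You will see only transcripts that have been cut into small pieces. RNA viruses supply Dicer-2 with double-stranded replication intermediates, but the known Anopheles gambiae densovirus transcribes its genes from one strand and need not make much duplex RNA. A persistent infection could therefore yield plenty of small RNAs in one stock and too few to assemble in another.

Forty million reads helps, but duplicates share the same biology, and good miRNA and piRNA profiles show only that host small RNAs were recovered. Neither tells you how much viral DNA could go unseen. Normal growth is no reassurance either, since these infections often cause no visible damage. Reference divergence worries me less, because mosquito densoviruses are well represented and translated searches of contigs can find relatives.

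Reads could also arrive without an infection. Integrated parvovirus fragments in mosquito genomes can produce piRNAs, typically from one strand over a limited stretch. Broad coverage with a 21 nt peak on both strands would argue strongly for active virus, so your data can largely resolve that ambiguity. The weak point remains the word "absent", which I am fairly sure these libraries cannot support.

I would make the call by PCR on DNA extracted from nuclease-treated culture supernatant at the banked passage, using two primer pairs in conserved regions of mosquito densoviruses. The nuclease removes free host DNA, including integrated copies, while sparing packaged genomes. Include a low-copy positive spike added after nuclease inactivation, and a medium-only extraction blank. Enter "present" for a product whose sequence is densoviral, and "absent (not detected by PCR)" when both targets are negative and the reads show no convincing infection. Until then, mark stocks lacking a clear small RNA signature as undetermined.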